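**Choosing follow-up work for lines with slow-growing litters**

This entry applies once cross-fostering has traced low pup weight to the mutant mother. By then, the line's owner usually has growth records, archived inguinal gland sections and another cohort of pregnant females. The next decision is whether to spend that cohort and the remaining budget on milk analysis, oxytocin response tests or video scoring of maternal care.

1. Examine both #3 and #4 glands in mid-lactation mutants and controls before choosing. Thoracic glands can involute while inguinal markers remain normal, so the archive cannot establish that the mother's secretory tissue is intact.
2. Photograph all five pairs and log suckling and deaths, because unused glands regress locally.
3. Weigh, fix and freeze tissue by position, including shrunken glands. Pooling or discarding them hides regional damage.
4. Score alveoli, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at both sites. Compare like positions with dams as replicates, since glands from one mouse are not independent.
5. If either site shows alveolar loss with elevated pSTAT3 and cell death and diminished pSTAT5, investigate that first. It could make milk yield low and be mistaken for poor ejection. Check virgin and late-pregnant glands to exclude underdevelopment.
6. If both sites are normal, fund the milk, ejection or behavior work, since those explanations are now stronger.
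7. Repeat this check for each line, because little is known about how commonly the positions diverge.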